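You might see a yeast replication complex fail with the Orc4-R267A mutation and conclude that it needed to hydrolyse ATP, since that's what the mutation blocks. But under stringent conditions the mutant also binds DNA poorly, so hydrolysis gets undeserved credit.

Or take GFP with its lysines removed, so that copies stalled on ribosomes escape disposal and aggregate. The protein becomes scarce, possibly because it misfolds, and plain extracts reveal no aggregates. That error runs the other way, but both tools have unadvertised costs.

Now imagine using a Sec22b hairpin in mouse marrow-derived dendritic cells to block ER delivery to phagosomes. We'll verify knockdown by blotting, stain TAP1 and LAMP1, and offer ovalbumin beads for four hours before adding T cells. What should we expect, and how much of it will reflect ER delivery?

Once more we're asking for one effect from a part that may serve several. Our hairpin is the mutation and delivery is its advertised target. Expect normal stains and poorer presentation, with delivery's share possibly overstated, as hydrolysis was.

The hidden cost here has to be learned by looking. Storage endosomes carrying IRAP and syntaxin 6 can almost disappear, and neither stain reports them. Lack of IRAP is enough to accelerate phagosome maturation and impair cross-presentation, though how much it contributes after knockdown is unknown. So stain both markers alongside Sec22b, and plot them against it cell by cell. If the cells poorest in Sec22b lose both, measure maturation and delivery separately before apportioning the defect.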